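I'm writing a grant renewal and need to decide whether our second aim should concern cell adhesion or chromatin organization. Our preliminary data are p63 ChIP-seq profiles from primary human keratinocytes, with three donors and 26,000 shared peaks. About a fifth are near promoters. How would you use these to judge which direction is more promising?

Base the decision on gene set enrichment, taking care over the distal majority. Simply picking adjacent genes can hide chromatin organization in particular, because enhancers may act across intervening genes.

I would use two layers. The bottom layer assigns every genomic position to its nearest transcription start site. The top layer overrides that only inside enhancers with supported targets. Never remove the bottom layer to make the analysis look cleaner. Known links are sparse, and they outperform proximity only when it fills their gaps.

To make the top layer, gather public DNase sites and CAGE enhancers across cell types, excluding sequence within 5 kb of a start site. Use the intervals at their reported size, because expanding them to 1 kb is often counterproductive. Attach every gene indicated by a direct ChIA-PET contact or by CAGE or DNase correlation.

Then run Poly-Enrich, which allows for each gene's total assigned length, and examine both themes at FDR < 0.05. Budget for keratinocyte contact data only if the aim depends on specific enhancer-gene pairs.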